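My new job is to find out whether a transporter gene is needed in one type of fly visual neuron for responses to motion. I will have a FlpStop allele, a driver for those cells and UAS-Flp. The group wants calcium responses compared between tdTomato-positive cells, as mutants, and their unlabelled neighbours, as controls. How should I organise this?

The comparison assumes that unlabelled cells are uninverted, and darkness cannot tell me that. Gad1 and VGlut alleles stay dark in adult Mi1 neurons despite GAL4 and Flp, yet label other neurons. My pairing could do likewise, so I will first add an independent UAS-GFP and count red among green cells in several brains. If most are red and no-Flp flies are dark, I have my inverted cells. If few are, I will try nSyb-GAL4 with UAS-Flp before blaming the stock. I will check inversion directly before calling any dark cell a control.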